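How much of a function can you lose before your assay notices? Take a bacterial sensor kinase, an enzyme that passes on signals as phosphate. A mutation can remove much of its activity while a reporter downstream responds in full, because what remains is enough. You see the damage when you measure the purified enzyme's rate.

Now take lamin, which lines the nucleus and loosens as worm cells begin meiosis. With some phosphorylation sites missing, it still washes out in detergent, yet fails to move into the nuclear interior. Probably the remaining phosphorylation satisfies the easier test. In both cases, we ask so little of the system that a damaged one passes.

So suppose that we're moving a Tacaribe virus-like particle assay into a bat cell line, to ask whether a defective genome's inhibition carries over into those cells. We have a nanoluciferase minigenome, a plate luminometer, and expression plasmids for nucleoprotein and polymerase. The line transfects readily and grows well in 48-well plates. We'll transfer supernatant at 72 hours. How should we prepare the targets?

You'll be tempted to supply both proteins for a brighter signal. But then you'd be asking very little of the incoming particles. A depleted dose of minigenome, like the weakened kinase or the partly phosphorylated lamin, might suffice. In the established Tacaribe assay, those helpers largely hide interference, probably by relieving competition. If our line behaves likewise, we could wrongly announce that bat cells escape it.

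So make untransfected targets your primary readout, and test that suspicion by giving half of each supernatant to helper-transfected cells. Read both at 72 hours, each against its own control without defective genome. Check that the untransfected control rises clearly above background from polymerase-free producers and falls with dilution. Only if it's too faint should you rely on helpers, scaled to well area, titrated, and put through that dilution test again.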